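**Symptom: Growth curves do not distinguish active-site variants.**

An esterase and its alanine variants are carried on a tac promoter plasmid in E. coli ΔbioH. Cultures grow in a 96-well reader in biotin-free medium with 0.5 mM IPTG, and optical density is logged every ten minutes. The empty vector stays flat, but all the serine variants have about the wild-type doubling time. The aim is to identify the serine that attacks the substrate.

Most people first add replicates or fit the curves more carefully. Neither helps if every culture already has enough biotin. The requirement is only a few hundred molecules per cell, and an overexpressed enzyme may supply that even after losing its nucleophile.

**Fix:** Reduce expression. Inoculate washed cells into glycerol minimal medium containing antibiotic and 0.1 U/mL avidin, with no IPTG. Run parallel wells with IPTG, and others with biotin and no avidin. Score the uninduced wells if the wild type grows well and the vector stays flat. If the wild type fails, add only as much IPTG as it needs.

**If all variants still grow:** The tac promoter is leaky. Move to a lower-copy or more tightly controlled vector, then retest both controls.

**Reading the curves:** Growth that depends on extra induction marks a strong catalytic candidate. Failure at both expression levels also qualifies, provided biotin restores growth. How often nucleophile mutants can be rescued is poorly known, and instability mimics either pattern, so verify with a dilution series of purified enzyme.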